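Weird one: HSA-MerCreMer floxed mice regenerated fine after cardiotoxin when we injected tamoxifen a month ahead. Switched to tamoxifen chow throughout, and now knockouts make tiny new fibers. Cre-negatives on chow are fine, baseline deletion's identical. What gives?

Most likely, chow deletes the gene in the new fibers. HSA is off in resting satellite cells, so after your earlier pulse they rebuilt muscle with intact alleles. Continuous tamoxifen can catch their progeny as they differentiate, which baseline deletion wouldn't show. Your gene probably matters for fusion or early fiber growth. Deletion before fusion is uncertain and may not happen in every HSA line, so check yours.

1. Compare recombination and protein in regenerated muscle from both regimens. Expect protein in centrally nucleated fibers only after the pulse. Also test sorted myogenic cells, including differentiating ones, for recombination around days 3 to 5.
2. Injure Cre-positive, unfloxed mice on chow. Cre-negatives can't exclude toxicity from sustained Cre activity, the main alternative. If these also regenerate poorly, shorten dosing.
3. Repeat the original pulse, adding tamoxifen (about 2 mg daily) on days 2 to 6 after injury, and harvest on days 7 and 14. Fewer nuclei per fiber suggests failed fusion, while normal numbers suggest impaired growth.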